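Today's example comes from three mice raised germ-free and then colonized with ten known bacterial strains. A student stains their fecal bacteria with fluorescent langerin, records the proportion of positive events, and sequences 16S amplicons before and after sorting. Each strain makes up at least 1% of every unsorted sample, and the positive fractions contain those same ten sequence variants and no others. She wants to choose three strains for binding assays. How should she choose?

An enrichment ranking can miss binders when organisms turn up repeatedly after sorting yet go undetected beforehand. Those have no usable denominator, so they need culture tests outside the ranking. Here, however, everything she collected was well measured in every input, and the ordinary ranking covers it all. For each strain, she multiplies the proportion of positive events by its relative abundance in the positive fraction, then divides by its relative abundance in the input. She averages across mice and takes the top three into her usual binding and specificity assays.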